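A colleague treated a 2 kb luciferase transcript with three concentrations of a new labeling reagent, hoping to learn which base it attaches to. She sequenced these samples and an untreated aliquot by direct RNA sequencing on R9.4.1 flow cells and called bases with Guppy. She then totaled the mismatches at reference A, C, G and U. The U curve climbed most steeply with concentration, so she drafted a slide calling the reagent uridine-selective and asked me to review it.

Her curves support a dose response, but they leave the target open. With this pore and caller, U is already the least reliable base, and a label on cytidine can also raise mismatches mostly at U. Subtracting the untreated totals would not help, because the added errors themselves land there.

She needs to compare individual sites. After sequencing several independent untreated preparations, she should calculate mismatches / (matches + mismatches) at every position and subtract that same position's mean control rate. Disagreement among the controls will set her noise threshold and minimum coverage.

Next she should rank the differences and count reference bases in the highest and lowest 5%, about 100 sites each. The likely target is the base enriched at the top relative to both the bottom and the whole transcript. That enrichment should survive other cutoffs and vanish when one control is compared with another.

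Evidence for this ranking is limited, and it is unreliable for 2′-O-methylation. I would have her test it on a known modified standard before naming a base.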